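How much can you learn from a signal that never appears? Neuroscientists often stain for c-fos to see whether neurons have been activated. Yet in mouse hunger neurons, an engineered Gs-coupled receptor can drive days of feeding with no detectable rise in c-fos. Nobody knows why, but another marker, phosphorylated CREB, reveals the response.

Biochemists have a similar trouble with AirID, an enzyme that attaches biotin to nearby proteins. Checked for biotin on itself, the unfused enzyme looks dead, possibly because it has no accessible attachment sites. Given a suitable substrate, it works. Both tests demand something beyond the activity they are meant to report.

That brings me to your plan.

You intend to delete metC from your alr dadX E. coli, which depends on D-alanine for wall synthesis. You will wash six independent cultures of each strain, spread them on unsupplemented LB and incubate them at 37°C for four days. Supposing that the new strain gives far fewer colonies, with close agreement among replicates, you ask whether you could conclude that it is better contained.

Your colony is their stain or band, and the unstated demand is a wall strong enough for life on LB. Escapees with feeble walls probably burst before you can see them. You could conclude only that fewer escapees grow on LB. Replicates would all share the bias.

Unlike those researchers, you can keep your readout and ease its demand. With osmotic protection, expect around tenfold more D-alanine escapees as a rough guide, though never as a correction factor, and be prepared for the metC advantage to shrink or vanish. Autoclave 75 g/L brain-heart infusion with 20 g/L agar, and mix it equally with separately autoclaved 200 g/L sucrose containing 10 mM magnesium sulfate. Plate the same cultures on this and on LB, with supplemented plates for viable counts. Keep counting until numbers level off, restreak on the same medium, and rest your claim on the higher frequency.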